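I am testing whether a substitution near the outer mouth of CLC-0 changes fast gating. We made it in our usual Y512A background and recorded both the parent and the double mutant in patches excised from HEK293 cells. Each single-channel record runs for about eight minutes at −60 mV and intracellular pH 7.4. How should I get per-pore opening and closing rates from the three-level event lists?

The natural first move is to trim the long silent stretches and analyze everything else as fast gating. However, Y512A still shuts its slow gate roughly once a second here, and some closures last under 200 ms, merging with the tail of the 10 ms fast closures. They depress the apparent opening rate while barely touching the closing rate. A substitution that merely increases inactivation could therefore appear to slow fast-gate opening.

For each construct, plot the number of zero-current dwells longer than each duration on semilogarithmic axes, and fit the early linear part for τ₀. Delete zero-current events longer than 5τ₀, about 50 ms for the parent, along with their entry and exit transitions. Using the retained times Tᵢ at each level and transition counts Nᵢⱼ, the opening rate is (N₀₁ + N₁₂)/(2T₀ + T₁) and the closing rate is (N₂₁ + N₁₀)/(2T₂ + T₁).

The cutoff is a convention, so confirm that any difference survives moving it from 4τ₀ to 10τ₀. If it does not, consider remaking the substitution in C212S, which inactivates far less.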